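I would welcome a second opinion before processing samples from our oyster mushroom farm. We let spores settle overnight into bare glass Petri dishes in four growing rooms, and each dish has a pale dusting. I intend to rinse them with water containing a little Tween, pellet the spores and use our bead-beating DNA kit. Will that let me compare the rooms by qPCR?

Yes, your plan suits these samples. I would be concerned if the spores were held on adhesive film and you meant to extract a dried acetone or ethanol soak. That route can cost all of the signal, and the remedy is to beat the film too, using one whose glue stays put. Your spores are on bare glass and will lift into a watery rinse, so go ahead.

1. Rinse each dish twice with sterile 0.05% Tween 20, loosening the deposit with a sterile scraper, and pool the two rinses.
2. Centrifuge at about 10,000 × g for ten minutes and remove the liquid without disturbing the pellet.
3. Resuspend the pellet in lysis buffer, move it all into a bead tube and follow the kit.
4. Take an unexposed dish through the same steps as a blank.

Read copies per reaction from your standard curve, diluting any extract that exceeds its range. Multiply by any dilution factor and by elution volume over template volume. Then divide by dish area and exposure time to compare the rooms.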